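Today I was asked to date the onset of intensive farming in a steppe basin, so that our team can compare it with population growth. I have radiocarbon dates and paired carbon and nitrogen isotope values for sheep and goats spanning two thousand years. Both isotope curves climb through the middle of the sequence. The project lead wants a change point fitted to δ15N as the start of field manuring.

A break in the raw curve might only date a move onto different pasture. Where wild C4 herbs sit above C3 herbs in δ15N, flocks eating more of them drift upward in both isotopes. Our population comparison would inherit that mistake.

I will therefore convert each animal's δ13C to a C4 fraction, f, and take the earliest animals' mean as f0. Then I will fit the change point to adjusted values: δ15N − D × (f − f0), where D is the natural gap between the plant types.

My provisional D is 2.3‰, suitable for grassland like that of semi-arid northern China. I will refit across 1–5‰ because species differ, propagating dietary and dating errors. The pattern does not hold everywhere, so zero and negative values go in too. I should request contemporary wild herbivores, whose slope of δ15N against f would check D.

If the break disappears, wild forage can explain the curve and I have no manuring date to offer. If it persists, I will consider drying climate, dung on pasture and physiology, and seek confirmation from charred crops.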